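Can a method create the thing it finds?

A quinoline N-oxide bound in a protein crystal can have its oxygen shifted from nitrogen to a ring carbon, probably by the X-rays used to see it. Anyone who models the compound named on the bottle then gets the wrong isomer, however pure the stock.

In some RNA sequencing libraries, the primer that starts copying gives rise to byproducts that behave like real RNA tags. Possibly the enzyme copies to the primer's free end and then switches templates. A bulky group on that end suppresses them.

In each case, a step chosen for one task seems to make an extra molecular form.

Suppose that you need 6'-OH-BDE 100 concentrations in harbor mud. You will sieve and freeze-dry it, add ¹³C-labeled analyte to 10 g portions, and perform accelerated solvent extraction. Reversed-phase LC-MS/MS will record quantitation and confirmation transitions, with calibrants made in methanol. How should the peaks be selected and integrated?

Here, too, energy goes in before identity is read, so some of the original may be traded for a relative.

| Part | Crystal | Library | Mud |
|---|---|---|---|
| Active step | Probably irradiation | Possibly copying | Extraction |
| Susceptible material | Ligand | Primer | Analyte and label |
| New form | Isomer | False tag | Second peak |
| Response | Model it | Suppress it | Count it |

Unlike a false tag, the second peak represents material you meant to measure. Discarding it lowers apparent recovery and risks false negatives.

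Analogy cannot tell you where it appears, so learn this: native and labeled 6'-OH-BDE 100 both form an unidentified OH-pentaBDE that elutes slightly earlier, and accelerated solvent extraction increases the conversion. Establish the gap by comparing an extracted matrix spike with a solvent standard. Use each injection's labeled channel to place both peaks, accepting only native peaks that coelute and show the confirmation transition. Add parent and product within each channel, in calibrants and samples alike, and only then calculate the isotope dilution ratio.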